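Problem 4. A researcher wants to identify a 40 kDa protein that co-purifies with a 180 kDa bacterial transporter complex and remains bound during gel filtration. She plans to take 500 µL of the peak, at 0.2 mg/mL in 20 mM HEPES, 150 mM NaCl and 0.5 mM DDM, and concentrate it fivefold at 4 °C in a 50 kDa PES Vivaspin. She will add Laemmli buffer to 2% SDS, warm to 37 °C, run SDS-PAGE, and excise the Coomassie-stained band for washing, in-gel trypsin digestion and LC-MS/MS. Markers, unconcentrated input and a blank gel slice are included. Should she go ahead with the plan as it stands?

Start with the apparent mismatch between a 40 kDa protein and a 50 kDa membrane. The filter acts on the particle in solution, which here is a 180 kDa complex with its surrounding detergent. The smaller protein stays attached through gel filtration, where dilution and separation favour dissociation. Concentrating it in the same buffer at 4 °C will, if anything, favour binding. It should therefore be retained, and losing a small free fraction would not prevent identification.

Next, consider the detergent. Does anything downstream depend on how much remains? After a fivefold concentration, free DDM should lie between 0.5 and 2.5 mM, or at most about 0.13%. SDS at 2% swamps either amount, and running the gel and washing the slice clear the detergents before mass spectrometry.

The exact level would matter if she were calculating a top-up for reconstitution. Micelle mass and nominal cutoff would then be a risky guide, because retention varies with the device and starting concentration. Reasoning cannot supply the value, but measurements on a few such concentrators suggest that dilute DDM generally crosses 50 kDa PES, while building up in 50 kDa cellulose and 30 kDa PES. Assaying a buffer-only spin would show how hers behaves, but identifying a band needs no such figure.

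Her 100 µg of protein should put microgram amounts of the partner in a lane, and warming to 37 °C in SDS should release it without aggregating the transporter. She should go ahead with the plan as written.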